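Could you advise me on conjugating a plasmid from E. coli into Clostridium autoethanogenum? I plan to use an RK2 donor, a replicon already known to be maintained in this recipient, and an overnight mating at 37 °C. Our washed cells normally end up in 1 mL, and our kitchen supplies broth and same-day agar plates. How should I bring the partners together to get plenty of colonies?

Most people would worry about replication in the new host, but your replicon is known to work there. I would think instead about how much liquid surrounds cells that must pass DNA by touch. Free water probably lets them separate, whereas an absorbent surface draws them together.

A millilitre on same-day agar would leave your partners afloat, and the yield might wrongly suggest a reluctant recipient. In the related C. ljungdahlii, wet plates lower the yield and broth mating is unsuccessful. That evidence is narrow, so for your species it is a suspicion to test.

Dry some antibiotic-free plates, unsealed and inverted, at 37 °C for one to two days, and make all plates anaerobic. Allow about 40 mL of each culture per mating. Divide one mixture between fresh and dried plates, at 100 µL and 1 mL, with equal cell numbers and in triplicate. Incubate them unbagged and compare transconjugants per recipient. If water matters, 100 µL left to dry completely on dried agar should do best, and should become your routine.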